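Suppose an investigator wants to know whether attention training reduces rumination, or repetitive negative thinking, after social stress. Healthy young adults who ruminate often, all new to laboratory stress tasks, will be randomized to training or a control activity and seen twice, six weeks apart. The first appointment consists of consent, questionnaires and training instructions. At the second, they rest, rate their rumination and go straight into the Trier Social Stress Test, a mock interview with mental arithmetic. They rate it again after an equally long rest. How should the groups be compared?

Use the ordinary analysis for a randomized experiment with a baseline. Fit the model

post-stress rumination = intercept + b₁ × group + b₂ × pre-stress rumination + error,

coding training as 1 and control as 0. The coefficient b₁ estimates the training effect, and including the earlier rating improves its precision.

Two appointments six weeks apart do cause trouble when both contain the stress test. In healthy young high ruminators, the share whose rumination rises by more than measurement error drops from about 40% on the first exposure to almost none on the second, judged against a resting baseline taken before control tasks and real or sham brain stimulation.

Here, however, the first appointment involves only paperwork and instructions. Everyone faces the interview panel once, so there is no second response to lose. The baseline also leads directly into the stressor, leaving no intervening activities during which scores could drift.

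Run the experiment as designed, and report the adjusted group difference with its 95% confidence interval.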